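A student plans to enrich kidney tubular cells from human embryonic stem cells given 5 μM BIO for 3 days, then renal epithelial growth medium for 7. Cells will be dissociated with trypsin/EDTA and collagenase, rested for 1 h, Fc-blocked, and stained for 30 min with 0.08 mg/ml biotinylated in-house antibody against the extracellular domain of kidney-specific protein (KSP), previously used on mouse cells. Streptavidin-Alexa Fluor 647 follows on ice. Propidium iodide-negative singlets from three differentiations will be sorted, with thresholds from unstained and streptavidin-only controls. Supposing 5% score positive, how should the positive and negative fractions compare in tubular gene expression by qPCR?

The comparison depends on whether the fluorescence tracks KSP, or cadherin-16, which is strongly associated with tubular epithelium. My first concern would be antibody sticking to other cells, including residual stem cells. The concentration is high at 80 μg/ml, and unstained and streptavidin-only controls cannot reveal binding by the primary antibody. However, Fc blocking, dead-cell exclusion and singlet gating remove major sources of false positives, and general stickiness would tend to shift much more than 5% of the culture.

Contamination would also have to be nearly complete to erase the enrichment. As a rough illustration, suppose only a fifth of the positive cells truly express KSP and the sort captures half of all such cells. They would make up 20% of the positive fraction and about 1% of the negative fraction, still a twentyfold difference. Nonspecific binding could therefore reduce purity considerably without changing the direction of the result.

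The other concern is whether the epitope is available, since the antibody was used on mouse cells and trypsin/EDTA can strip cadherins. Mouse and human KSP are similar enough for cross-reaction to be plausible, and the hour's rest permits some recovery. Partial epitope loss would mainly lower the yield and leave some tubular cells among the negatives. Complete failure to recognise human KSP is possible but less likely, and it would show up directly as no CDH16 enrichment.

I would expect the positive fraction to have clearly higher CDH16, probably severalfold or more, with smaller and less uniform increases in other tubular genes such as AQP1, AQP2 or SLC12A3, because these cells will be immature. The negative fraction should be lower but not blank. Including OCT4 in the qPCR would check for stem cell carryover. That result would establish enrichment for tubular-like cells, although the 5% should not be read as an exact differentiation efficiency.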